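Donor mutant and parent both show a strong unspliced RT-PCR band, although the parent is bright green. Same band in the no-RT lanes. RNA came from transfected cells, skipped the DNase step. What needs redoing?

Redo the DNase step, the reverse transcription and the PCR. You can use your existing RNA if it is intact. The no-RT band almost certainly comes from transfected plasmid, which gives the same product as unspliced RNA, so this gel cannot tell you about retention.

- Treat 1 to 2 µg of RNA with DNase in solution for 30 minutes at 37°C. Plasmid is abundant, and an on-column digest alone often leaves some behind.
- Remove the enzyme with a cleanup column or inactivation reagent, since heating RNA with magnesium damages it.
- Make fresh cDNA from equal amounts of RNA, with a matched no-RT reaction for each sample.
- Run about 25 to 30 cycles, including a water control and plasmid as the unspliced size marker.

You can interpret the result once the no-RT and water lanes are blank. Expect mostly spliced product from the parent, although a little real unspliced RNA is normal.

If the water lane has the band, replace the PCR reagents and primer dilutions. If water is clean but the no-RT band persists, digest again with less RNA. For stubborn contamination, reverse transcribe with a tagged primer and amplify using the tag, which selects for cDNA.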